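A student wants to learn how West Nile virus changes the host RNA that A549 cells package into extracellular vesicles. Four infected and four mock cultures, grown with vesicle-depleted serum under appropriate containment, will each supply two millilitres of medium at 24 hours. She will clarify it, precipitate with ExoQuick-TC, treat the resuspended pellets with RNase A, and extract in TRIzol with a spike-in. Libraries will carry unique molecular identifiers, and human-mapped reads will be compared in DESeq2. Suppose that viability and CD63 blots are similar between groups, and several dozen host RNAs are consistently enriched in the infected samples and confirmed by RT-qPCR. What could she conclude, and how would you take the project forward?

Several ordinary explanations for this enrichment look reasonably well controlled. Similar viability argues against a large difference in debris from dying cells, and serum background should be shared between groups. Molecular identifiers limit amplification bias, while RT-qPCR supports the differences being real in the extracted material. Viral reads will consume sequencing depth, but that alone is unlikely to produce specific, confirmed host enrichments.

The difficulty is what each pellet contains. ExoQuick precipitates particles quite indiscriminately, and West Nile virions, being enveloped and roughly 50 nm across, should come down with the vesicles. By 24 hours, infected medium probably holds abundant virions and subviral particles that have no counterpart in the mock. Any host RNA enclosed in them would survive RNase A, map to the human genome and validate by RT-qPCR. How much host RNA these particles carry is uncertain, but vesicles contain so little that a modest contribution could matter. Infection could also release protein-bound RNA that resists RNase in the absence of protease.

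The existing controls cannot separate these sources. Similar CD63 blots suggest similar recovery of one vesicle population but say nothing about additional carriers, and the spike-in only tracks extraction and later steps.

She can conclude that infection changes the host RNA in the precipitable, RNase-resistant fraction of the medium. I am confident that calling this altered vesicle packaging would risk misattribution, although it may prove correct. I would take two steps next. First, isolate vesicles from both groups by CD63/CD81 immunocapture, since size and density overlap with virions, and check viral carryover using E protein and infectivity. Second, measure the candidates in captured and unbound fractions after proteinase K followed by RNase, with and without detergent. Enrichment that follows the virus-depleted vesicles and disappears with detergent would support altered vesicle cargo.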